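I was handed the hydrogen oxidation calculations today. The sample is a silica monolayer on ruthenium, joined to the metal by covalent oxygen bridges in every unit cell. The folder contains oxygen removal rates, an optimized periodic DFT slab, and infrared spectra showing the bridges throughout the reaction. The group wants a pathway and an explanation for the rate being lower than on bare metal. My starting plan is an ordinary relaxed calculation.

Do I need to worry about where the film sits? That becomes a problem with a weakly bound sheet, which can slide during optimization in ways the real sheet might not. Barriers can then depend strongly on an unknown alignment, and I would need both a fully relaxed pathway and one with the film pinned laterally.

Here, covalent bridges attach every cell to the metal and persist during reaction. Bonding establishes the alignment, so a second series is unnecessary. I'll go ahead with one relaxed pathway.

I'll build the intermediates from the supplied slab and relax the film, adsorbates and upper ruthenium layers. Next come nudged elastic bands at the coverage appropriate to each step, including hydrogen entry and water escape through the rings. The surface reactions also need a bare metal reference.

Then I'll convert the free energy barriers with k = (k_BT/h) exp(−ΔG‡/k_BT), include site area and pressure factors, and solve the kinetics. Scaling forward and reverse constants together will show which step controls the rate I compare with experiment.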